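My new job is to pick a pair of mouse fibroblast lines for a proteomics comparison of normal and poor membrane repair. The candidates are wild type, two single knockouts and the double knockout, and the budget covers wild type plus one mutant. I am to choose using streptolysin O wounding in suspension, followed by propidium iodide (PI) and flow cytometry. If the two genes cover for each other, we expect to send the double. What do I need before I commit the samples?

The routine choice would be one mild dose, 5 minutes of recovery and a gate in the valley, but that can give a leaky fibroblast line a normal score. Its dim peak can move right and still fall on the repaired side. Those cells, along with any of intermediate brightness, have likely sealed only partway. If I overlooked a defect in a single knockout, I could wrongly call the genes redundant and build the proteomics around that mistake.

The main investment should therefore be in dose coverage. All four lines will get 0, 50, 125, 200 and 300 ng/ml from one toxin batch, with the range adjusted to its potency. I will bind for 5 minutes on ice, transfer to 37 °C with calcium for 1 or 5 minutes, and chill again. Then I will stain for 5 minutes in 50 μg/ml PI and read a minimum of 10,000 cells.

Alongside these I need calcium-free tubes, including a nonsaturating dose, to see whether all four lines take equal damage. Any mismatch there or in the toxin-free baselines must be corrected before I rank repair.

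Experience with this readout varies from lab to lab, so our own files will decide the scoring. I will superimpose the histograms and calculate exclusion twice, below the valley and below the upper limit of the toxin-free cells. If shifted cells lie between those boundaries, I will start with the lower boundary, which may separate the lines better. It, or the 1-minute recovery, becomes our setting if independent repeats show a difference that the routine version loses. Agreeing readouts with dim peaks on baseline mean I keep the routine gate and time.

I will send the double as a case of redundancy only if it falls behind while both singles track wild type across the doses. Otherwise I will drop that description and send the mutant with the clearest repeatable defect, or hold the samples if none has one.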